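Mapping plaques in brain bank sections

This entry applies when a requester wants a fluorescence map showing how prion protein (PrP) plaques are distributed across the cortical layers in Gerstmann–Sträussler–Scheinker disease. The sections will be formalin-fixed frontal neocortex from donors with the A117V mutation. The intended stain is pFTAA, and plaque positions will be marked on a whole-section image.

1. Read the mutation and region on the request. These matter because pFTAA and HS-84 miss cores and light rims in fixed F198S cerebellum. This is A117V neocortex, where both label plaques, as thioflavin S does, so keep pFTAA.
2. Stain by the normal protocol, including the usual positive control to show that the dye is working.
3. Image an unstained section at the same settings, so that autofluorescence is not mistaken for plaques.
4. Mark the labelled plaques by cortical layer and issue the map as requested.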